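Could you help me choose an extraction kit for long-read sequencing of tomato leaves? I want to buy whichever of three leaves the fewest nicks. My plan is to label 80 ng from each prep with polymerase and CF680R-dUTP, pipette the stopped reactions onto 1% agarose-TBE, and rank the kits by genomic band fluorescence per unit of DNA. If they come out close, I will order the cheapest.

CF680R-dUTP carries fluorescent impurities that migrate with genomic DNA, consistently so in the limited experience available. A glowing band therefore doesn't prove incorporation, and shared background would make your kits look more alike than they are.

Test your dye batch by running DNA plus the usual dye, without polymerase or cleanup, beside your faintest prep. Pass the stopped comparison reactions through P30 spin columns, including another polymerase-free tube to confirm removal. If background remains, try another batch or dye. Choose your kit from the cleaned, DNA-normalized signals once that control is negligible.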